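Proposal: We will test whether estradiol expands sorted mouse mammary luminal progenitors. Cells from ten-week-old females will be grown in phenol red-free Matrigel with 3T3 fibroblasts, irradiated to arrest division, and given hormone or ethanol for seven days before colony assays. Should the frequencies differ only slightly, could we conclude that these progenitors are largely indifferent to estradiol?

Review: Many readers will fear fibroblast overgrowth, but irradiation takes care of that. My concern is that the only reference group receives a substantial intervention of its own. If that drives the outcome the same way as the treatment, little difference may remain to be measured. In rat glaucoma work, a sham suture lying flat around the eye can itself raise pressure, probably by slowly tightening, and so make the real operation seem less damaging.

Here the ethanol co-culture is the sham, and you risk reporting indifference in responsive cells. With human luminal progenitors, irradiated fibroblasts can raise frequency by themselves. Estradiol may then add about 13%, although it can double frequency in their absence. Masking is the probable explanation, but cell density may contribute and laboratories differ. For mouse cells it is only a suspicion.

Please settle it by measuring input colony frequency and running both treatments with and without feeders at equal epithelial density. Make the feeder-free comparison primary, provided a pilot confirms survival. Human cells can persist alone at 50,000 per 50 µL gel, so start there. Also measure the mouse counterparts of PGR, GREB1, H19 and ESR1 at 24 hours, with an optional seventh-day sample. Even in human cultures, where PGR usually responds, flat PGR and TFF1 would not alone justify rejection.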